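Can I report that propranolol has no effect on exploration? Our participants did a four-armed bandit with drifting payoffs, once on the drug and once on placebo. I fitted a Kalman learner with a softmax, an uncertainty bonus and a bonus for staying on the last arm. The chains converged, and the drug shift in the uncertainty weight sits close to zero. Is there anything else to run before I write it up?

Writing it up now could mistake two cancelling effects for no effect. People repeat arms from several trials back, and your model treats that as avoiding uncertainty. If propranolol reduces this repetition while also reducing exploration, your estimate may barely move.

Replace the stay bonus with a decaying trace. Zero it each session, then update every arm after each choice: H_i ← H_i + α(1[i chosen] − H_i). Fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)] using pre-choice values, with your Kalman means as μ. Crucially, give both the weight ρ and the rate α (on a logit scale) hierarchical drug shifts, as well as β and φ.

For U, also try the number of distinct other arms played since i was last picked. It can match or beat Kalman uncertainty. Cross-validate all four combinations per condition, and simulate changes in only ρ or α to see whether they contaminate φ.

Your null may survive, since evidence for this masking is still limited. If α comes out near 1 under both treatments, your stay bonus was enough.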